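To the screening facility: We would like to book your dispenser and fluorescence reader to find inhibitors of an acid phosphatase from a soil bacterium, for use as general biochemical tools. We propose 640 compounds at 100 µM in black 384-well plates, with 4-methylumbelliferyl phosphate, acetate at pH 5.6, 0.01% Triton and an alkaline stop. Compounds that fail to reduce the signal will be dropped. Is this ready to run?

Thanks for the details. We would change one thing, because every compound faces permanent elimination on the strength of a single assay environment. A brisk reaction gives a good signal, but it doesn't guarantee that inhibition will show, and retesting hits never recovers what the first pass missed.

Your environment is acidic throughout the reaction, so tools that work at higher pH could be lost unnoticed. With the colorimetric substrate p-nitrophenyl phosphate, a ligand can activate a bacterial acid phosphatase at pH 5.6 but inhibit it at pH 8. The evidence is limited and the mechanism unsettled. We can only suspect the same with your enzyme and substrate, and paired plates should show whether it matters.

Please book two copies of the library, one in acetate at pH 5.6 and one in Tris at pH 8. Send us a linear time course for each, using more enzyme if necessary. We will stop both sets to the same final pH and give each its own vehicle wells and enzyme-free blanks. We'll report the scores separately, and you should drop only compounds that inhibit in neither set.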